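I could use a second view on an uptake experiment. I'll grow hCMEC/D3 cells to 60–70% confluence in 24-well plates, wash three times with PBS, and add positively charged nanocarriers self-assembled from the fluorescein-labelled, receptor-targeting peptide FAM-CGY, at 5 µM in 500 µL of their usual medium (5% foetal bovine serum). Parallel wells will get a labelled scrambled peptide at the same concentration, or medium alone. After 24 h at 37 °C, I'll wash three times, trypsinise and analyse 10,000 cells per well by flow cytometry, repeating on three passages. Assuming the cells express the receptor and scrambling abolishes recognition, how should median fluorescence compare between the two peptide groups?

Let's start with what the cytometer sees, which is fluorescein that stays with each cell after washing and trypsin, plus autofluorescence. Medium alone gives us that background. The scramble has the same composition and nominal charge, so it estimates electrostatic sticking and fluid-phase uptake. If targeting contributed nothing and the peptides assembled alike, we would see both groups above background by similar amounts.

Could serum erase the difference? Proteins will adsorb to positively charged carriers and might cover some ligand or compete for the receptor. But both groups see the same 5% serum, and to level them it would have to block nearly all recognition on assemblies displaying many copies of the peptide, supplied at 5 µM for a whole day. A change in absolute uptake is plausible, while complete masking is unlikely.

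We should also ask whether brightness tracks uptake. Fluorescein dims in acidic endosomes, and labelled fragments can leave cells, so we will probably underestimate the total taken in. Those losses apply to both peptides, though, and the cells are continuously resupplied. Washing and trypsin remove much of the surface material. These effects could compress the ratio, but reversing it would require a much greater loss from the targeted peptide, which we have no particular reason to expect.

Finally, scrambling may alter self-assembly as well as recognition. That affects how much of the gap we credit to the receptor, but it would cancel the gap only if the scramble happened to form much stickier particles.

So we should expect clearly higher median fluorescence with FAM-CGY, with the scramble lower but probably above medium alone. The design suits that comparison, and subconfluent cells are fine for measuring uptake. We would subtract the medium-only median and report the ratio within each passage as sequence-dependent cell-associated fluorescence, leaving the experiment to tell us its size.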